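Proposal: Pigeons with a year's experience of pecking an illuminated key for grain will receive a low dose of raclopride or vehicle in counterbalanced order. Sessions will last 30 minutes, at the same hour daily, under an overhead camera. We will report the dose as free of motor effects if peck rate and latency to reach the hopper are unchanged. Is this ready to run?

Review: Your claim covers movement in general, yet the evidence will come entirely from overlearned responses to signals. These can be less sensitive to a dopamine antagonist than an animal's spontaneous activity, probably because repetition reduces their vulnerability.

Approaching the hopper is as thoroughly learned as pecking, so it offers little independent reassurance. A bird might do both on time while pacing and turning much less, and you would understate the drug's effect. Mice given sulpiride can show such a split, but whether pigeons on raclopride do needs checking.

Add that check before starting, since steady pecking does not establish unaffected movement. Divide the camera image into zones near and away from the key, and have a blinded observer score movements per minute in each. Compare these with vehicle as outcomes in their own right. If they decline, report reduced activity with preserved task performance.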